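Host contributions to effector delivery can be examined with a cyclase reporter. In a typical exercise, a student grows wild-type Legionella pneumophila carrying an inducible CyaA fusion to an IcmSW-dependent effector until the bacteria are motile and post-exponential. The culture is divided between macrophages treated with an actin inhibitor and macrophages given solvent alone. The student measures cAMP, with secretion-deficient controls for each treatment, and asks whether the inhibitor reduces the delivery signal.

Both treatments receive the same wild-type culture, with IcmS intact. Stationary-phase harvesting becomes misleading when one strain lacks IcmS, because that strain degrades DotL and exports even adaptor-independent proteins poorly. In that case, bacteria must be collected in late exponential phase. No such difference separates these wells, and the effector's own need for IcmSW does not create one.

The student should therefore keep the customary motile culture, subtract each treatment's background, and divide the inhibitor value by the solvent value. A ratio reproducibly below one shows a reduced delivery signal.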